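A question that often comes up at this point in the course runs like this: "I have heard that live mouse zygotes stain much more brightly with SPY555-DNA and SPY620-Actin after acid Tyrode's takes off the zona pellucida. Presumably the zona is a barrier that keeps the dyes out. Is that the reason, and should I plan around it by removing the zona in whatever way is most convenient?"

That brightening has indeed been reported, and it is worth planning for. Your explanation, though, is only one candidate. The treatment does two things at once: it takes away the zona and it exposes the cell to acid, which might change how dye is taken up or expelled. We don't know which matters, so you cannot assume that an enzyme or mechanical removal would do the same job.

Start with the procedure that gives usable labeling. Dip the zygotes briefly in acid Tyrode's, then rinse right away in KSOM. Give them 1.5 hours in 500 µl of KSOM with the DNA dye at 1:1,000 and the actin dye at 1:2,000, at 37°C in 5% CO2. Image under mineral oil in KSOM with each at 1:1,500.

You can judge the benefit without knowing the mechanism. Stain about 10 stripped and 10 intact siblings together, compare each channel above background at matching stages and identical, unsaturated settings, and watch them cleave. If you get brightness you need with equally good division, go with Tyrode's and pick your exposures on stripped zygotes.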